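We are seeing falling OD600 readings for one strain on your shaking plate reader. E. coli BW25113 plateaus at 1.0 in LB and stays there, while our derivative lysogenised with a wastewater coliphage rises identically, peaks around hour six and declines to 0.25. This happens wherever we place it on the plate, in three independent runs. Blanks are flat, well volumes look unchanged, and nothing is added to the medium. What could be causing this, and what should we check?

The most likely cause is prophage induction lysing the culture as it approaches stationary phase. Some prophages appear to do this in plain LB with no added inducer, but it depends on the phage, so confirm it for yours. A repeatable decline in one strain, regardless of position and with flat blanks, makes a reader fault very unlikely.

There are three possibilities to check:

- For induction, filter supernatants from hours 3, 6 and 9 and spot tenfold dilutions on a BW25113 lawn. A sharp rise in titre alongside falling viable counts supports it. So does a large rise in the qPCR ratio of a phage gene to a chromosomal gene between exponential and final whole cultures, which helps if the phage plaques poorly.
- For reinfection by an immunity escape mutant or a second phage from the wastewater, spot the same filtrates on the lysogen. Plaques there mean the phage is not being blocked by immunity. Restreak the strain twice and retest several colonies, since it could also be a mix of sensitive cells and carried phage.
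- For clumping, inspect the wells, pipette them up and down, and read again. If the OD recovers, increase the shaking. Lysed cultures stay clear and show debris under the microscope.

Run a shaken flask alongside the next plate. If only the plate culture falls, conditions in the wells are probably the trigger, so try 100 to 150 µL per well with faster shaking.

If purified clones all lyse, treat it as a property of this lysogen. Fit growth rates before the peak, report both peak and final OD, try 30 °C, and make starters and freezer stocks from exponential cultures to avoid selecting survivors.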